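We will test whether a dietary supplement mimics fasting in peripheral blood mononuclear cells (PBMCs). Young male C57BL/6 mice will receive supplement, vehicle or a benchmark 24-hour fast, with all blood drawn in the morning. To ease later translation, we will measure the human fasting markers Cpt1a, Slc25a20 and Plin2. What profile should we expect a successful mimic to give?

This defines resemblance to fasting by what happens in a species you aren't testing. Signatures can change between organisms, so even the real stimulus may fail to match an imported one.

Your benchmark could do just that, and a faithful mimic would be dismissed along with it. For unknown reasons, these PPARα targets can behave differently in mouse PBMCs at 24 hours, with Plin2 falling and the other two not clearly rising. A supplement that raised all three might therefore be quite unlike a mouse fast.

Define the benchmark through SREBP-1 pathway repression, expecting lower Srebf1, Insig1 and Scd1 than in fully fed controls. Results are inconsistent across laboratories, so first verify this in your own mice, confirming the fast by weight loss and ketones. If it holds, expect a successful mimic to lower the same three genes.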